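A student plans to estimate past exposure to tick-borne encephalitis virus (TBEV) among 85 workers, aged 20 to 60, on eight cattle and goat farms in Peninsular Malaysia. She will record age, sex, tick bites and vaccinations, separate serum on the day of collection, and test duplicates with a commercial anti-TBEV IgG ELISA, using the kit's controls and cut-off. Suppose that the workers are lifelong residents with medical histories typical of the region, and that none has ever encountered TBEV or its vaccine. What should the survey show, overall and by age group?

I start with where the antibody comes from. These workers have no TBEV-induced IgG, but most adults in Peninsular Malaysia have had dengue, often repeatedly, and some have met Japanese encephalitis virus. Those infections leave lasting antibodies to envelope epitopes shared across flaviviruses.

Could I lose that IgG along the way? Same-day separation leaves cells and clot behind, but the antibody stays in the serum, and dilution only thins it. In the well, some binds the TBEV antigen. Washing removes antibodies specific to dengue alone and leaves the cross-reactive ones, which the anti-human conjugate turns into colour. Duplicates will agree, the controls will pass, and a cut-off designed for populations with little dengue will count many as positive.

Would this affect only a few people? With most workers previously infected, and repeat infections broadening reactivity, I doubt it. Recording vaccinations and tick bites won't identify them.

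So I expect substantial apparent seroprevalence, roughly a third or more depending on the kit, probably rising with age as infections accumulate, although small age groups may blur that trend. True prevalence is zero. I would report flavivirus-reactive IgG and test positives by comparative neutralisation against TBEV, dengue, Japanese encephalitis and the local tick-borne relative, Langat virus.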